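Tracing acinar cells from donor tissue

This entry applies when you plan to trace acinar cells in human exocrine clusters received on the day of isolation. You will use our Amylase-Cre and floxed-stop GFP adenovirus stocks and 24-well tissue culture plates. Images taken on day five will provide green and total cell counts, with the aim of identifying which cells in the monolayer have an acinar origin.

Adenoviral transductions are normally done at 37°C, but an overnight exposure at that temperature labels fewer cells in this procedure than one at 4°C. Use the refrigerator for the exposure and the incubator for the culture.

1. Add each virus to fresh clusters at a multiplicity of infection of 100. This is the dose at which the benefit is known.

2. Prepare one well's worth with only the reporter, and handle it identically. It will reveal GFP that appears without Cre.

3. Hold the clusters at 4°C overnight. This step provides the gain. Do not substitute three hours, after which cold trails warm if the cells spend five days in warm suspension, and leads only after subsequent plating.

4. Wash off free virus and seed directly into the plates. The overnight advantage is established for plated cells, and remains uncertain for those left floating.

5. Culture for five days at 37°C. Cells that stay cold show almost no fluorescence.

6. Examine the control and resolve any leak, which would undermine the lineage assignment. Then divide green cells by total cells. Expect a fraction a little below one third, and a duct-like appearance.

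The reason for the gain is only partly understood. Amylase transcripts and protein are lost over days in the warm and retained in the cold. Clusters stored chilled for a week also label several times better than those stored warm. Both facts suggest that cold postpones silencing of the Amylase promoter, allowing more cells to produce Cre on rewarming. However, warm clusters tighten into spheres, and cold may simply improve virus delivery. Comparing GFP counts at the two temperatures cannot separate these explanations.

Neither explanation changes any step above. For fresh human clusters that will be plated, use overnight exposure at 4°C as the lab default.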